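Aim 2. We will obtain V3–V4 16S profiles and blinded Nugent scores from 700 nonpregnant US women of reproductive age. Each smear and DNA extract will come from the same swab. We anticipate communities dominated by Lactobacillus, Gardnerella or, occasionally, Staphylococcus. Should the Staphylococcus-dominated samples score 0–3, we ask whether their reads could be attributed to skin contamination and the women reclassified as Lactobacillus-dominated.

Review. Many readers will ask whether the two methods sample the same material, and the shared swab answers them. My concern is that disagreement is being taken as proof of error before anyone has established what agreement looks like. A scoring system built around common cases may behave unexpectedly on rare ones, even when both measurements are done correctly.

Here the rare case is a community with few lactobacilli and few of the organisms typical of bacterial vaginosis. Adding up the points suggests 4–6, so a low score looks like a contradiction. You would discard potentially sound profiles and erase a real subtype.

Staphylococcus-dominated communities, like Enterococcus-dominated ones, most often score 0–3. Nobody has established why, but your supposed result is the ordinary one and cannot demonstrate contamination. Please drop the reclassification. Assign subtypes against fixed reference centroids, such as VALENCIA's, keeping IV-C4 (Staphylococcus) and IV-C2 (Enterococcus) separate. Base each subtype's expected category on paired smears, and re-examine discordant slides, recording rods and cocci separately, before blaming either method.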